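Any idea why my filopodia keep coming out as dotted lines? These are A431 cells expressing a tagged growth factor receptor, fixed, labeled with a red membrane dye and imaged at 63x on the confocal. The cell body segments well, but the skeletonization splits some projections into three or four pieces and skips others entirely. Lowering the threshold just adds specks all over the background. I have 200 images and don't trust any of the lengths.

Most likely the filopodia are barely above the noise, so a global threshold that suits the bright cell body keeps only their brightest stretches. Your 200 images are probably salvageable.

Look at several broken projections in the raw slices with the contrast turned up.

1. If they are faint but continuous, fix the segmentation. Mask the body separately, subtract background and run Fiji's Tubeness filter with sigma around 1 to 2 pixels. Use hysteresis thresholding, which keeps dim pixels only when connected to bright ones. Close gaps of 2 to 3 pixels, discard objects unattached to the cell, then skeletonize.
2. If the missing pieces appear in adjacent slices, the filopodia are leaving the focal plane. Project the relevant slices before filtering. Single planes may need reacquiring with 0.3 µm steps and pixels near 100 nm.
3. If they are beaded in every slice, suspect patchy dye or fixation damage. Continuous or longer signal in the receptor channel points to the dye. DiI-type dyes can fill very thin tubules poorly, though they may be fine for ordinary filopodia. In that case, trace the receptor channel, provided your controls carry a comparable membrane tag. Next time, use warm 4% formaldehyde with 0.1% glutaraldehyde and stain with phalloidin, or use WGA without detergent, which extracts lipophilic dyes. Check either against the tag, since phalloidin misses actin-poor tips.

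Check the revised pipeline against hand tracings from ten images spanning your conditions, then batch the rest with fixed settings. If it still fragments them, train an ilastik classifier or trace a blinded random subset.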